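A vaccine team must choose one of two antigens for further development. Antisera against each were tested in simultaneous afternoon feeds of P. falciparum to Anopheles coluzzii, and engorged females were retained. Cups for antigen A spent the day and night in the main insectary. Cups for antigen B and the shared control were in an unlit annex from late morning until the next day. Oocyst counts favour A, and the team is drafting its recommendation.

**1. What would a quick ranking get wrong?**

It would credit antigen A with a reduction that light may have caused. Darkness around the meal raises oocyst prevalence and intensity, so only A was compared with controls housed in conditions more favourable to infection.

**2. Can matched feeding times, engorgement or statistics rescue the ranking?**

They cannot. The effect persists at the same hour and with similar meals, and antigen A coincides completely with room and lighting. The size of the bias is uncertain, as the evidence comes from one laboratory. Splitting a cohort between dark and lit cups in one incubator, over several feeds, would estimate it locally.

**3. What should the recommendation rest on?**

It needs new feeds with all three groups in each location, identically enclosed. Keep them dark for three hours beforehand, under foil while feeding, and dark for about 18 hours afterwards. Model prevalence as binomial and counts as negative binomial, with feed and cup random, then rank by 100 × (1 − treated/control).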